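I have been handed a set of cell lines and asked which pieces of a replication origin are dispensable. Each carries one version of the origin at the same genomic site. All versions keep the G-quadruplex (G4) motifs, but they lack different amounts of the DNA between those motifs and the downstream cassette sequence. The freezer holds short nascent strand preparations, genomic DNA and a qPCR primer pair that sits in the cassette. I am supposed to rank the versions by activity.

My first thought is to use that pair throughout, but every deletion pulls its target towards the motifs. Even kilobase-long strands form a peak, and moving less than 200 bp can change the signal about twofold. I could end up crediting a shortened origin for being measured closer in.

So I need equal distances, even at the cost of new primers. I will count downstream along the G-rich strand from the 3′ end of the last required G4 and choose one distance, D, perhaps 330 bp. If a version has L bp before the cassette, its insert-specific amplicon gets its midpoint D − L bp into the cassette, within about 20 bp.

I will calibrate each pair on that line's genomic DNA, normalize to a strong endogenous origin with copy number accounted for, and check background 5 kb away.

The twofold figure rests on little evidence, so I cannot simply divide by it. Instead, I will run every usable pair on at least two clones per version and plot enrichment against distance. If the peak shifts or broadens, one amplicon cannot give me a ranking.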